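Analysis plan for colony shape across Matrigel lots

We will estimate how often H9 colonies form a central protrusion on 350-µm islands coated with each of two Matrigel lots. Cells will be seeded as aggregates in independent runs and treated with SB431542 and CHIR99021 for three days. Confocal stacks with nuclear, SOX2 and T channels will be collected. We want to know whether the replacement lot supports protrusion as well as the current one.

Induce every well before its islands fill, and make side-view shape the primary outcome. Colonies that are confluent at induction mostly become domes. Standardizing on complete discs could therefore make both lots look poor, and a lot on which cells spread faster could be wrongly rejected.

Preparation will use one aggregate suspension per run, at about 250,000 cells per well of a 12-well plate. Wells will receive mTeSR1 the next morning and be induced that afternoon. We will aim for similar coverage on both lots, at least half but with matrix still visible. Half is a working target and is not a known biological cutoff. Photographs taken just before induction will document coverage.

Induction will replace mTeSR1 with DMEM/F12 containing 1% N2, 2% B27, 1% nonessential amino acids, 1% penicillin, 0.1% 2-mercaptoethanol supplement, 10 µM SB431542 and 3 µM CHIR99021. This medium will be changed daily for three days.

Day-three scoring will use confocal side views of the nuclear channel, with lot identity hidden. A local elevation over a flat base will be classed as a protrusion, including bells and rings. An elevation spanning the colony will be classed as a dome. SOX2 and T will be scored afterward as a separate outcome. They cannot stand in for shape, because dense colonies without protrusions usually retain a SOX2 center and a T edge.

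For each lot and run, we will divide protruding colonies by all colonies scored, then summarize the difference between lots with runs as the replicates. The expected fraction under this procedure exceeds nine in ten.

Any well dominated by domes will prompt a review of its photographs. Runs with full islands at induction will be reported separately and repeated with fewer cells or an earlier start. The decision on the replacement lot will rest on runs induced at comparable coverage below confluence.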